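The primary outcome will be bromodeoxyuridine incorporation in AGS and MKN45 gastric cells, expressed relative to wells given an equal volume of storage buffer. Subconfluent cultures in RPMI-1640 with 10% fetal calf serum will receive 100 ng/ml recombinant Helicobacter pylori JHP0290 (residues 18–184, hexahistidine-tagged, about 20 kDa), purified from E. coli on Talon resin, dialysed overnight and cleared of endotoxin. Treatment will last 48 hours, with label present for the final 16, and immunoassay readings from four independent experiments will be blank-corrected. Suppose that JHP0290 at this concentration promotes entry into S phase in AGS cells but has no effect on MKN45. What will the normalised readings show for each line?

Let's draw the timeline. We add protein at about 5 nM, wait 32 hours, then label for 16. The immunoassay reports total bromodeoxyuridine incorporated per well, so it reflects both how many cells are present and how much DNA each makes.

Could that long pulse hide the effect? In 10% serum these cells already cycle briskly, and most will pass through some of S phase during labelling. If we were counting the percentage of positive nuclei, we would be near a ceiling. But we are measuring the amount incorporated, and faster entry into S phase gives us both more cells by hour 32 and more synthesis afterwards. As a rough illustration, shortening a 22-hour cycle to 20 hours raises the DNA made in that window by about a quarter. Confluence or saturated colour development could compress that difference, but cultures kept subconfluent and read within the assay's range should preserve it.

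Could the preparation shift the readings by itself? Dialysis and dilution into medium should leave negligible imidazole or cobalt, endotoxin has been cleared, and the control wells receive matching buffer. None of these is likely to create or cancel the response.

So we expect AGS to read above its buffer control, probably modestly, with roughly 1.2 to 1.5 times control being plausible, although the exact size depends on the strength of the effect. MKN45 should read about 1.0, or 100% of control, within experimental scatter. Normalising each line to its own control removes their different baseline incorporation.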